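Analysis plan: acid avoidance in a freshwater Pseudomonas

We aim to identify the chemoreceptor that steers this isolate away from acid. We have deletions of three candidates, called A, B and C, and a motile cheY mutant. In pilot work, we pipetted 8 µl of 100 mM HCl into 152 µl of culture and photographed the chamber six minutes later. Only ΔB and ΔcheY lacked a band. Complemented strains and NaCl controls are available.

Receptor assignment will rest on the first seconds of escape from a local source. The pilot dose mixes to 100 × 8/160 = 5 mM, potentially acidifying the entire chamber, so ΔB could lack a band yet flee gradients normally. Neither complementation nor NaCl separates those possibilities. We will titrate fresh and spent medium to measure the shift.

A microinjection needle will deliver 50 mM HCl at about 0.4 pl/min into 270 µl, leaving bulk pH unchanged and cells undisturbed by flow. We will record at least three movies per strain at 30 frames per second, from five seconds before insertion until 30 seconds afterward.

After background subtraction, elongated tracks in 0.2-second projections will be counted and expressed as 100 × count / mean preinsertion count. Repeated-measures ANOVA will test the strain-by-time interaction. Wild type should clear in roughly ten seconds, while ΔcheY should stay dispersed.

We will include double and triple deletions, because redundant receptors can cover for one another. Lost escape will establish a requirement, without proving direct proton detection.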